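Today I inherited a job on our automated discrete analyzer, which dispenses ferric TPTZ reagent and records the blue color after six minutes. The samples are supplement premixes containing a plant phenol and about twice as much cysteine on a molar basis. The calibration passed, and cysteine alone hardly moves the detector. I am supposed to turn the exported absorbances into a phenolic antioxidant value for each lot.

This is still FRAP chemistry, so that quiet cysteine control cannot reassure me. Twofold thiol can roughly double a phenol's response, or nearly quintuple it for some pairs. Simple recycling arithmetic can underestimate that bias, so I need to rerun the lots. I will pretreat aliquots with about 2.5 moles of mercury(II) acetate per mole of cysteine and collect the highly toxic effluent as hazardous waste. Since the dose may not transfer to this analyzer, I will check a masked standard mixture against the phenol alone. Any request for total capacity will go to CUPRAC, which is additive.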